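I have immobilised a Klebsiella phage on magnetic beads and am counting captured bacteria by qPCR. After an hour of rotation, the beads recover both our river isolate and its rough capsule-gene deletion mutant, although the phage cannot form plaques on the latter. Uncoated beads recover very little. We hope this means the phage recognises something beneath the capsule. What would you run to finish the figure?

I would run a second capsule mutant, a short incubation and a polysaccharide gel. Some rough, resistant mutants, even those lacking wcaJ, keep very large polymer and bind phage extensively given an hour. Others scarcely bind. Your recovery could therefore depend on which gene you happened to delete.

1. Offer equal numbers of the parent and at least two different mutants to the beads for 10 and 60 minutes. Harvest the parent before it lyses.
2. Calculate percent capture as 100 × (copies on phage beads − copies on uncoated beads) / input copies at each time.
3. Purify polysaccharide from about 10⁹ CFU per strain by hot phenol and water extraction, removing proteins, nucleic acids and lipopolysaccharide. Compare sizes by 12% SDS-PAGE with alcian blue.

Place the lanes beside the capture results. When only polymer-retaining mutants accumulate on beads, suspect that polymer and probe it with capsule antiserum. Capture without visible polymer makes an underlying receptor more credible.

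Not every group sees this pattern, so verify it in your isolate before choosing either explanation.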